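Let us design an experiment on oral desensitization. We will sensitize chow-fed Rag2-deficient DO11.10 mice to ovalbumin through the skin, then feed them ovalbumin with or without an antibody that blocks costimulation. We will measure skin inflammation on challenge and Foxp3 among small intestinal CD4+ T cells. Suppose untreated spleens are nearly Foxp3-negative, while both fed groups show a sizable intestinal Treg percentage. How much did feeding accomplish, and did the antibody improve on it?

Your two groups can tell you what the antibody changes in fed mice. They cannot tell you what feeding accomplished, because the gut may have started far above the spleen. On chow alone, these animals can have a higher intestinal Foxp3+ percentage than a wild-type mouse, with no Tregs in the thymus at all.

This varies between laboratories, so begin at home. Take untreated mice from your colony, gate live CD4+ cells with the transgenic receptor, and see whether the Foxp3+ percentage at your gut site clearly exceeds that in the spleen.

Now build four sensitized groups on one base diet: no oral antigen, oral antigen, blockade alone, and both together. Sample the same gut compartment throughout. Subtract the first group from the second to get the effect of feeding, and the third from the fourth to get its effect under blockade. Then compare those differences.

Do the same for the skin response, since background Tregs do not make these mice tolerant. Credit the antibody with improving desensitization if feeding reduces inflammation more in its presence.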